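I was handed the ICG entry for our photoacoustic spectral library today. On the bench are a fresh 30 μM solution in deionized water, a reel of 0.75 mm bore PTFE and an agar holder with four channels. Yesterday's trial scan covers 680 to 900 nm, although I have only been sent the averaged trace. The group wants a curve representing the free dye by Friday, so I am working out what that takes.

I should get the cross-sectional images and repeat the scan with sulfate standards before filing anything. An averaged trace hides where the dye sits. Wall area per volume is 4/diameter, about thirteen times a centimeter cuvette's here, and aqueous ICG adsorbs to PTFE. It seems to aggregate there, so I anticipate a ring, a relatively stronger short-wavelength band and a maximum around 800 nm rather than 780 nm. That number comes from limited conditions, so I will measure mine.

My four channels will hold dye, water, copper sulfate and nickel sulfate, with the absorbers matched in peak absorbance and measured in cuvettes. My masks must include the walls, since a central patch would miss bound dye. After background subtraction, I will scale every spectrum by copper's absorbance-to-signal ratio at each wavelength.

Nickel is my independent check. If it comes out right and only ICG is ringed and shifted, this curve cannot represent free dye. I would then test other tubing until I get a filled disc and cuvette agreement.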